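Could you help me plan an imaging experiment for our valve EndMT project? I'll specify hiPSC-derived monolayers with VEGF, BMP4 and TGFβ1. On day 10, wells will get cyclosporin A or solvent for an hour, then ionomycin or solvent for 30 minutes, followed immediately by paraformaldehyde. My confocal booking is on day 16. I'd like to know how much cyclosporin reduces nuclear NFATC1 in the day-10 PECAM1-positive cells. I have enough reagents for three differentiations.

Your design works with the differentiation you already have. The dates resemble those of a known problem: monolayers specified with those three factors can turn mesenchymal without induction when grown on from day 10 to day 16. That differs between labs, and it is why people running six-day inductions check their untreated wells at the finish. Your cells are fixed on day 10, however, so what you image on day 16 is their day-10 state.

This is an ordinary translocation experiment.

1. Plate replicate wells on imaging-grade plates for the four combinations of solvent only, cyclosporin only, ionomycin only and both drugs. Include all four in each differentiation, with equal solvent throughout.
2. Treat on day 10 as you describe, staggering the additions so that each well gets the same exposure.
3. Fix in 4% paraformaldehyde for about 15 minutes at room temperature. Wash three times and store the sealed plates in PBS at 4 °C.
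4. A day or two before your booking, permeabilise, block and incubate with antibodies against PECAM1 and NFATC1. Follow with fluorescent secondary antibodies and DAPI.
5. Choose fields using the DAPI channel, and collect images with identical, non-saturating settings across conditions.
6. Outline each nucleus and a narrow cytoplasmic ring around it. For each PECAM1-positive cell, subtract background and divide mean nuclear NFATC1 intensity by mean ring intensity.
7. Take the median ratio for each well and average the replicate wells. This gives one value per condition per differentiation, so your sample size is three.

Ionomycin raises cytosolic calcium and activates calcineurin, which sends NFATC1 into the nucleus. Cyclosporin inhibits calcineurin, so expect it to lower the ratio. Keep your day-16 booking, and report the paired difference between ionomycin alone and ionomycin plus cyclosporin, showing all three differentiations.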